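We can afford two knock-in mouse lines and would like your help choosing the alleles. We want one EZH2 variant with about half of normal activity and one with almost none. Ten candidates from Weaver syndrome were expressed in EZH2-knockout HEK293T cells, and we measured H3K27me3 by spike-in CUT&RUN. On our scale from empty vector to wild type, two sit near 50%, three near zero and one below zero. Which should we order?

Hold the order until you have rescored against a catalytically dead rescue. Knockout cells can gain EZH1, which subsides when they receive EZH2, functional or otherwise. Your present zero may include compensation absent from the variant lines, so an apparent null could give you a mouse with substantial activity. The negative scorer might simply be inactive.

1. Repeat the candidates alongside wild type, empty vector and EZH2 Y731F, confirming isoform numbering and matching expression near endogenous levels.
2. Check abundance and PRC2 assembly for each construct, and probe all samples for EZH1. Set aside unstable or non-assembling variants for comparison with empty vector, as their signal may reflect compensation.
3. For each replicate, take normalized signal at the same targets and calculate 100 × (candidate − Y731F)/(wild type − Y731F).
4. Pick the well-behaved alleles closest to 50% and 0% on this scale.

The EZH1 link is only correlative, and the offset has no known typical size. If empty vector also scores zero, your original numbers stand. Either way, confirm the chosen alleles in mouse cells first.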